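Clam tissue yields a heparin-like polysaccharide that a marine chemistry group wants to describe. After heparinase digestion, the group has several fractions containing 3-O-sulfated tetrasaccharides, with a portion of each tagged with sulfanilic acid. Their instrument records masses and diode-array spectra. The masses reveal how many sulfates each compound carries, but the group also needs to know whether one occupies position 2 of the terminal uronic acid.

Calling everything that survives Δ4,5-glycuronidase 2-O-sulfated would put sulfates where there are none. A sound test follows from how each signal arises.

1. Heparinase cleavage creates an unsaturated terminal residue, and a 2-O-sulfate protects it from glycuronidase. Yet 3-O-sulfated tetrasaccharides without this protection also commonly survive, probably in part because the enzyme prefers neighboring 6-O-sulfation. Thus cleavage argues for a free 2-OH, whereas survival fits either state.

2. Separating the states requires a reaction that depends on the sulfate being there, which Δ4,5 2-O-sulfatase provides. Keep the untagged material aside. Bring 100 µL of tagged sample to 300–500 µL with 5 mM sodium phosphate, pH 7.0, and incubate with 20 milliunits of this enzyme alone for 24 hours at room temperature. Prepare an untreated partner and, ideally, a known positive tetrasaccharide.

3. Hydrolysis removes 79.96 Da, so at charge z the m/z falls by 79.96/z once ion-pairing adducts are accounted for. Sulfate can also fall off in the ion source, but that happens after separation. A true product must therefore have a different retention time.

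4. The tag survives the reaction, so area lost at 265 nm should reappear in the product, which may be an existing peak. Match losses with gains, preferably across fractions with different isomer ratios. Incomplete conversion may reveal coelution, and no conversion suggests a free 2-OH. By step 1, the product need not be cleavable by glycuronidase.

5. The sulfate also affects the terminal chromophore, moving its maximum near 232 nm about 2 nm lower. Since the tag absorbs too, measure untagged compounds, with both kinds of reference under the same conditions.

6. Accept the assignment when the two readouts concur, and otherwise call it provisional.

This reasoning covers only position 2 of unsaturated ends. Experience rests on Flavobacterium enzymes and many inferred structures, so check any important new clam compound against a standard or by NMR.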